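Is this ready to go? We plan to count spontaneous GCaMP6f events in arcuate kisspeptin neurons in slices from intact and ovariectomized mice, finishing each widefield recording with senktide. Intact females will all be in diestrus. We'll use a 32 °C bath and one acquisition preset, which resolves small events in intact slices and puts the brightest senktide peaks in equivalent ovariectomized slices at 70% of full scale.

Best answer: Many people would ask about the estrous cycle, but you've covered that by using a single stage.

What caught my eye was one detector range serving two physiological states. An indicator's baseline can move with the condition of the cell, and in these neurons gonadectomy can raise it severalfold. Light chosen for intact slices may then saturate the camera when ovariectomized slices respond, while light chosen for ovariectomized slices may leave intact events undetectable.

Either failure requires some of the signal to fall outside the usable range, and yours fits at both ends. The dim group's small events are resolved, and the bright group's largest responses leave 30% to spare. Under those conditions a common setting is the right choice. Run the experiment as written, with the same preset for every slice.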